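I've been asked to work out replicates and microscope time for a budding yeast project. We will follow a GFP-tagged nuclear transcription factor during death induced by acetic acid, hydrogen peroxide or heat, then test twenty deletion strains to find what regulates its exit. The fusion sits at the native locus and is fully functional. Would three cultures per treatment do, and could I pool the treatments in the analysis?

Anyone would ask whether the tag cripples the protein, but this fusion works normally.

Pooling is where I hesitate, because it assumes that the same change of address means the same thing in differently dying cells. A protein may be picked out for release in one kind of death and merely go along with others in another. Extra replicates measure either shift more precisely without telling them apart. If acid did the first and heat the second, I'd average unrelated events, and any deletion that just slowed death could pass for a regulator of our factor.

For yeast this is only a suspicion. In mammalian cells, though, selectivity does change with the stimulus: RARγ parts company with its paralog RARα under TNF plus Smac mimetic, while TNF with cycloheximide and z-VAD drives both out. I need a second protein under every treatment before I can budget the rest.

The first booking will be a pilot with a matching GFP strain for a nuclear paralog of similar size, or an unrelated soluble nuclear protein if the paralog is co-regulated. I'll start with three cultures per strain and condition, imaged at identical times before the cells lose integrity. I'll calculate the cytoplasmic share of background-subtracted signal, and use the scatter among untreated cultures to set final numbers. Each treatment gets its own analysis, and I'll schedule deletions only for those that move our factor alone.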